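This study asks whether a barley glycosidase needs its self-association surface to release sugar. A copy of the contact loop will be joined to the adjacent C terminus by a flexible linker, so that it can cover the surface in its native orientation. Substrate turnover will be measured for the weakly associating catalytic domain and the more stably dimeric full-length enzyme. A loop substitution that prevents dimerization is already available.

The primary negative control will be a scrambled loop with the same composition and linker, and with its contact residues out of register. Any tail carrying the substitution will be analyzed as a weakened competitor, because it meets an undamaged surface at high local concentration and may inhibit fully.

Unfused, native-tail and scrambled-tail enzymes will be assayed in replicate at equal concentrations. Each rate will be divided by that of the matching unfused form in the same buffer. Controls will be validated separately for each form and after any buffer change. We will not assume that the full-length dimer displaces the tail, since whatever tightens dimerization may tighten capping too.

The block will count as specific if the native tail inhibits and the scramble matches unfused enzyme. Inhibition by a point-mutant tail will suggest residual binding without overturning that conclusion. If the scramble inhibits, we will test a second scramble and the linker alone.

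Support for this design comes from one other protein, so these checks are required. Inhibition will implicate the surface without identifying its partner.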